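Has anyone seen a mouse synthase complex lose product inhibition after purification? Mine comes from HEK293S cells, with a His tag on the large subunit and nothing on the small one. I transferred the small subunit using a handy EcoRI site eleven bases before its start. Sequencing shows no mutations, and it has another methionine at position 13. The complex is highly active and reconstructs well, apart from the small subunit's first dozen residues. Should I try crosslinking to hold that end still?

Reclone without those eleven bases first, keeping the native second residue, and build a Met13-start control. Such remnants may make a shortened chain the main product, which can assemble and reconstruct well yet lose inhibition. Crosslinking cannot stabilize residues that were never made. Compare old, recloned and control complexes by product titration and on a gel resolving about 1.3 kDa. If your old sample tracks the control while the new one runs higher and regains inhibition, truncation is likely. Evidence for the mechanism is limited, so check the actual terminus by N-terminal sequencing.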